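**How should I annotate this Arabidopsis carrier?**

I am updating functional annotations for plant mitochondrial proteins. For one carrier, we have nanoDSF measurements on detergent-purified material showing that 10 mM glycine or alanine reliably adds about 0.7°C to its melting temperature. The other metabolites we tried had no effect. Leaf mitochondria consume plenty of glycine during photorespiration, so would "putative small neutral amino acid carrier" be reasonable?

**Best answer:** Leave it unassigned for now. At that concentration, both compounds can add roughly 0.5–1°C to carriers that move entirely different molecules. A repeatable, chemically related pair among negatives therefore does not establish recognition.

Run both at 10 and 50 mM on your protein and several carriers with known, unrelated substrates, under matching conditions. Compare each protein's change from its own baseline. Evidence on this effect is limited, and its size may differ in your plant preparations. Comparable changes suggest nonspecific stabilization, whereas a much larger change in yours warrants a transport assay.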